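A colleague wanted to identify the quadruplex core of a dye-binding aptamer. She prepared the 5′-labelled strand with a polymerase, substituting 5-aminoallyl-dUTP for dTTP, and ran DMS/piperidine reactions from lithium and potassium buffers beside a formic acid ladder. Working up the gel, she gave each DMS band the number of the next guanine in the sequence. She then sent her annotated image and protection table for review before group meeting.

The numbering needs to be redone before the table can be interpreted. It assumes that aminoallyl-dU (X) is as silent as the thymine it replaces, whereas X yields bands after either DMS or formic acid followed by piperidine. Every X counted as G uses up a guanine number, so the error grows toward the top of the gel. An X next to a protected tract may also pass for an exposed guanine and make that tract look poorly folded.

She can use the existing image. She should mark all A, G and X positions on the sequence, align an unmistakable cluster with the ladder, and check that the resolved bands fit A+G+X. The lithium DMS lane should then fit G+X, with the sequence distinguishing the two. Only true guanines belong in the table, scored as 1 − (potassium intensity / lithium intensity) after background subtraction and normalisation to lane totals.

Brightness cannot identify X, because the evidence for its cleavage is slight and its relative intensity is unknown. Any doubtful assignments can be checked against a thymine-containing copy.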